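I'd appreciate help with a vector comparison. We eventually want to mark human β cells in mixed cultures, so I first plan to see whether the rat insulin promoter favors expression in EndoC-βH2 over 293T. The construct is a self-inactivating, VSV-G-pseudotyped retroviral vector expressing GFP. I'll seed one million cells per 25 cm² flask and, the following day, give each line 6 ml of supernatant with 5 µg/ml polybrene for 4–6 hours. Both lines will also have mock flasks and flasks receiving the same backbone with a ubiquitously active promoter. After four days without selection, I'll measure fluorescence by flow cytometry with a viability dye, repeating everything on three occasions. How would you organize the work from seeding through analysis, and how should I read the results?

Let's start with delivery, since extra vector copies could make β cells brighter without any promoter preference. VSV-G enters both lines, and 293T cells transduce readily. If this is a gammaretroviral vector, its need for mitosis actually disadvantages the slowly dividing β cells. Our ubiquitous promoter control measures that difference, so a false result would require a severalfold delivery bias peculiar to one construct, which is unlikely with a shared backbone and envelope.

Next we consider what else the supernatant does. Polybrene and spent medium can stress β cells, and carried-over GFP can give transient fluorescence. A short exposure, four days of recovery and viability gating should make these effects small.

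We should also remember that EndoC lines were passaged through mice and can release xenotropic murine retrovirus. Separate flasks and self-inactivating LTRs make vector mobilization negligible for this comparison, though we should check for transfer before mixed culture.

We can go ahead, seeding each line in its usual conditions, with coated flasks for EndoC-βH2, and splitting each vector batch between lines. We replace the medium after exposure and passage 293T before overcrowding. On day four, we gate live single cells against each line's own mock and record percentage positive and median intensity. We then compare insulin promoter with ubiquitous promoter signal within each line, ideally below roughly 30% transduction for intensity comparisons. We expect a clearly higher ratio in EndoC-βH2, supporting β-cell preference, with any dim 293T signal setting our future marking threshold.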